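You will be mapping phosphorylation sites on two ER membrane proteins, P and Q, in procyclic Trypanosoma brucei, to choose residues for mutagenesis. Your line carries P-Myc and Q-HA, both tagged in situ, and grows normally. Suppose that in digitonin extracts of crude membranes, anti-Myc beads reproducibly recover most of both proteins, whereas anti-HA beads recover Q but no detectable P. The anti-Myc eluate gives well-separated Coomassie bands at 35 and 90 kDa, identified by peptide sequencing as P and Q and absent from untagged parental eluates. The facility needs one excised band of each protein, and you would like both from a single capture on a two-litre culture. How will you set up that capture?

The anti-Myc beads recover most of both proteins from the digitonin extract, and the eluate already gives two separate Coomassie bands. The oddity is that anti-HA brings down Q without P, so I need to decide whether that threatens the preparation.

If most Q travels with P, the anti-HA beads may be catching a small free pool because the tag is buried in the complex. Alternatively, antibody binding may displace P into the flow-through. I can't distinguish these from the information given, but neither would alter what lands on anti-Myc beads. Nonspecific sticking is unlikely because the parental eluates lack both bands, and peptide sequencing answers the worry that the 90 kDa band is something else.

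Could the Q left behind carry different phosphates? It could, but the captured material represents most of the extracted protein, which is a sensible population from which to choose residues. I would simply avoid treating an undetected site as proof that it is never modified. Normal growth also gives me no particular reason to distrust the tags.

At elution, any antibody chains shed from the beads should run near 25 and 50 kDa, away from both targets. The gel then separates P from Q, so their having arrived together won't confuse site assignment. The loss that would go unnoticed happens earlier, during lysis and membrane preparation, when phosphatases can strip the sites while leaving perfectly good protein bands.

I would use a single anti-Myc capture on the whole two litres, scaling the beads with the input, keeping the established ratio of digitonin to protein, and excising both bands from that eluate. My one added precaution would be to keep phosphatase inhibitors in the cold buffers from lysis through the washes. I am confident this will supply both proteins, although coverage of weakly occupied sites is less certain, and I would not delay it to explain the failed reciprocal capture.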